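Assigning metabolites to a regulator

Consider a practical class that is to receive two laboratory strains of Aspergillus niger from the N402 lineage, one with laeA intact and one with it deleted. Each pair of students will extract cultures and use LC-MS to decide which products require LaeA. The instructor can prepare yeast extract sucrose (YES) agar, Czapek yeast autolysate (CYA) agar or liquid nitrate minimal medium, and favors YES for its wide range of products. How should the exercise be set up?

The number of compounds a medium yields is no guarantee of its sensitivity to a mutation. YES gives the most compounds, but on it this mutant continues to produce asperrubrol, atromentin and JBIR86. On CYA, all three are scarce or absent in the mutant. The difference has not been explained. A class working only with YES could therefore misclassify three LaeA-dependent products.

CYA should form the core of the exercise. Students grow three plates of each strain for seven days at 25 °C in the dark, then remove three plugs of about 0.6 cm² per plate. These are extracted with ethyl acetate, dichloromethane and methanol, and the dried extract is taken up in methanol. For every compound, students divide the mutant's peak area by the parent's, noting increases as well as decreases.

Where resources allow, YES adds a few products that CYA misses, and the liquid medium offers another view of the asperrubrol loss, although it misses atromentin and JBIR86.

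The instructor should prepare CYA first and require a separate conclusion for every medium used.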